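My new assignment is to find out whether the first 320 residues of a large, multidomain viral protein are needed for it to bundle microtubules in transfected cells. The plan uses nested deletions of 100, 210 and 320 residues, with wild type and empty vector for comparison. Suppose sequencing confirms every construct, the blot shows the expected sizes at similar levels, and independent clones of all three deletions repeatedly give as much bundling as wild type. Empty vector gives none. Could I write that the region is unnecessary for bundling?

The thing I watch for in a nested series is a row of dead constructs. They can all have one defect in common, which makes a region look essential when it is not. Longer deletion can even bring back some function, as is known for one herpesvirus protein in cultured cells, although the reason is not. Faced with dead constructs, I would hold off on any claim until I had tested the protein with the entire region removed.

In this case there would be no failure to explain. All my constructs would be fully active, including the one lacking all 320 residues. A verified protein that does the job without those residues shows directly that the job does not need them. The sequencing and blot establish what I tested, and the empty vector shows that bundling depends on my protein.

I need no further deletions. I will report each activity as a percentage of wild type and conclude that residues 1 to 320 are unnecessary for bundling in this assay.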